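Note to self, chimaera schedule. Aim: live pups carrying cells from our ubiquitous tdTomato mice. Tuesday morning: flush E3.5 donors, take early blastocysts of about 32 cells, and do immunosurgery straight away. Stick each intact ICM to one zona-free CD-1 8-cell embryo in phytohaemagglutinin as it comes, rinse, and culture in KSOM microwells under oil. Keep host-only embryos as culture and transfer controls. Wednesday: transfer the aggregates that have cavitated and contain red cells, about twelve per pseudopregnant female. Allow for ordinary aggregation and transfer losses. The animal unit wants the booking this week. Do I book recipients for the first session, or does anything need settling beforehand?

Immunosurgery depends on the trophectoderm keeping antibody away from the inner cells. At about 32 cells that seal is young, but a blastocyst holding a cavity already has functioning junctions, and selecting intact ICMs removes those that were badly damaged. Antiserum or complement carried onward could harm a naked host, but the usual washes and the pipetting that strips the lysed trophectoderm dilute both, and the aggregates are rinsed again before culture.

Isolation also gives the inner cells a free surface, and ICMs this early can respond by making new trophectoderm. Left alone for long, they might form vesicles that integrate poorly. Here each goes onto a host as it comes, leaving little time for that. Some donor cells may still end up in trophectoderm, so red fluorescence on Wednesday does not guarantee a red pup. However, early ICM cells retain the ability to make epiblast, the host supplies outer cells that can enclose them, and the aim requires only some contribution in some pups. The one-day difference in age is within what aggregation tolerates.

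Phytohaemagglutinin makes embryos stick to plastic and to each other, and prolonged exposure could be harmful, but it is rinsed off and the microwells keep the pairs apart. KSOM would be a poor medium for maintaining an isolated ICM, yet these only spend a night within a developing embryo. Toxic oil or damage from zona removal would show in the host-only controls, which also help distinguish poor transfers from poor aggregates. Zona-free blastocysts can implant after uterine transfer, and twelve per female is a reasonable load given the losses already allowed for.

None of this leaves a question that a culture-only rehearsal would usefully settle, since it would consume donors and hosts without showing whether red cells reach live pups. Book the recipients for the first session, timed in the usual way to be 2.5 days post coitum on Wednesday, with plugs found on Monday morning, and run the schedule as written.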